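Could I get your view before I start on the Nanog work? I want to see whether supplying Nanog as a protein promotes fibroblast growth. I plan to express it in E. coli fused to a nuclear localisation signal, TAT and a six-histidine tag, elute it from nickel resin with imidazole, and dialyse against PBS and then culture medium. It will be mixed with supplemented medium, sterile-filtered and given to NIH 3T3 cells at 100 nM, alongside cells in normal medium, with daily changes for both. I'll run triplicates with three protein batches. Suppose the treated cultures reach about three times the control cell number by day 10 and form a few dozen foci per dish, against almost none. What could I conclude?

Your treated cells receive a tagged protein and whatever accompanies it from E. coli, while the controls receive neither, so the main question is whether those extras could produce the result. Endotoxin commonly survives nickel purification, and fibroblasts can respond to it. Three batches wouldn't exclude that, since all could carry it. However, it would have to both triple the cell number and make contact-inhibited cells pile up, which is a lot to ask of endotoxin in serum-containing medium. The short TAT, localisation and histidine sequences aren't recognised mitogens at 100 nM either, and two dialysis steps should leave little imidazole. I would expect these extras to have little effect or to be mildly toxic.

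I also considered the medium. If the dialysed protein makes up much of the volume, the final serum concentration could differ between arms, and 3T3 saturation density is sensitive to serum. But unsupplemented dialysate would dilute the serum and work against your result, and daily changes limit depletion in both arms. Just match the final concentrations.

Finally, NIH 3T3 cells can form foci spontaneously when kept dense. Your parallel controls should also reach confluence within ten days at ordinary seeding densities, so a few dozen foci against almost none, across three batches, would be hard to explain as background.

You could reasonably conclude that your Nanog fusion preparation promotes 3T3 growth and weakens contact inhibition, with Nanog activity the likeliest cause. An identically purified, DNA-binding-defective Nanog fusion would make that attribution firm, and is worth including for publication. Take intermediate counts too, because a threefold difference is only about 1.6 extra doublings and could mostly reflect growth beyond confluence. The result wouldn't establish stable transformation, reprogramming or the same response in primary fibroblasts, but I would go ahead with the experiment.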